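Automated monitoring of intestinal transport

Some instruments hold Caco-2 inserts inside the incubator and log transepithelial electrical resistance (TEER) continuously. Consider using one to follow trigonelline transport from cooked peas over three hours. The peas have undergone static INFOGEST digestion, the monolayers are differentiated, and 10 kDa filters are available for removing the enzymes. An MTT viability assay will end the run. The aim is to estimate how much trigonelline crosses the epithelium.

Choose a 3 kDa filter for this experiment. Although a 10 kDa membrane retains intact digestive enzymes, its filtrate can sharply lower TEER at 1:10 while MTT looks normal. Living cells can form a leaky barrier, which inflates apparent absorption whichever instrument records it. A 3 kDa filtrate generally preserves the barrier at 1:10. The tighter membrane may retain small bile micelles and active enzyme fragments, but that explanation is untested.

1. Digest water alongside the peas and process both identically.
2. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Assay trigonelline before and after to check recovery.
4. Pass the filtrate through a 0.22 µm filter and store it at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM and apply to washed monolayers. If DMEM masks the analyte, revalidate the barrier in a simpler buffer.
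6. Pilot every intended exposure time, taking TEER readings immediately before and after exposure. Include medium-only controls, because washing itself disturbs resistance.

From the logged readings, calculate:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both normalized TEER and viability must reach 80% of control. Failure of the water digest points to residual digestive fluid components, whereas failure of the peas alone points to compounds they release. Dilute further in either case. Tolerance of 1:5 depends on the food, so that strength needs its own pilot.

Centrifugation or freezing alone is a poor substitute, since it requires about four times more dilution and sacrifices signal. These dilutions rest on limited evidence, and results from other laboratories are mixed. Let the pilot on your own instrument decide.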